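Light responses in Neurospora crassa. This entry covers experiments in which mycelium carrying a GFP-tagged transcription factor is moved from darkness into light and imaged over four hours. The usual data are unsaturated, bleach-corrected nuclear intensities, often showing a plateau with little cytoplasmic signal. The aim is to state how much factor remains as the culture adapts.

1. Confirm that the fusion complements the deletion, testing both tag orientations, because the wrong end can impair function.
2. Freeze mycelium at every imaging time. GFP can keep fluorescing after its partner is degraded, so a plateau alone cannot establish continued presence.
3. Extract cold with protease inhibitors, alongside a stable fusion, to limit and detect breakdown during handling.
4. Run an anti-GFP Western with about 20 µg per lane, retaining everything down to 27 kDa. This essential step separates intact factor from leftover tag. Include untagged and lightly loaded GFP-only controls to identify bands.
5. Calculate the intact fraction as full-length signal divided by all GFP-specific signal, using unsaturated bands. If it stays high, accept fluorescence. If it falls, report the loading-normalized full-length band. Nuclear amounts then require nuclear fractions.
6. Image the GFP-only strain. Free GFP appears to cross nuclear pores poorly in Trichoderma, so dark cytoplasm may conceal degradation, but this needs checking in Neurospora.
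7. Repeat for every new fusion, because breakdown depends on the protein.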